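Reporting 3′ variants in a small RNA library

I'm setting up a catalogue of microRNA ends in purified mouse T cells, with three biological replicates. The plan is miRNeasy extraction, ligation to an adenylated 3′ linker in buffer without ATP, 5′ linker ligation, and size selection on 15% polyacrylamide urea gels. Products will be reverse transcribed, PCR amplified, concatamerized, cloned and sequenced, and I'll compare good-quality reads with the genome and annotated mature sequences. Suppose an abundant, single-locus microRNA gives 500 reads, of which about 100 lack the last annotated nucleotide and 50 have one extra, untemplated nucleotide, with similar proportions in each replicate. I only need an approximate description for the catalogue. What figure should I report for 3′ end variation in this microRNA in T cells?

The counts give 100 of 500 reads shortened and 50 extended, so the question is whether library preparation could have made those ends. Extraction in phenol and guanidinium rapidly inactivates nucleases. Breakage by common RNases or hydrolysis generally leaves a 3′ phosphate or cyclic phosphate that cannot accept the linker. Once the linker is attached, the microRNA end is internal, so terminal additions during reverse transcription or PCR fall outside it. Omitting ATP also suppresses ligation to stray RNA fragments. Polymerase and sequencing errors are far too rare to alter that one junction in 10–20% of good reads.

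Ligase preferences can favour one end over another and would repeat across replicates. They could shift the proportions somewhat, but cannot create the variants, and are tolerable for an approximate catalogue. Trimming and single-nucleotide tailing at these levels are ordinary features of microRNAs, and a single locus excludes confusion with paralogues.

The figure to report is about 30% of reads with a variant 3′ end, comprising about 20% one nucleotide shorter than the annotated sequence and 10% with one untemplated nucleotide added. The remaining 70% or so match the annotated end.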